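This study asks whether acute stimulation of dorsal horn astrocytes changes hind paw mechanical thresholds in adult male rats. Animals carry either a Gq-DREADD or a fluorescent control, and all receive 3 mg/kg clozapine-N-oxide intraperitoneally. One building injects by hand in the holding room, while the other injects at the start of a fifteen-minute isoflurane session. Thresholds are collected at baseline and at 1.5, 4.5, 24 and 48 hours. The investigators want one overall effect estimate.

**Primary estimate.** We will estimate the hypersensitivity effect from awake-dosed rats and report anesthetized rats separately. Sensory input from touch and movement early in activation appears to favor synaptic strengthening, while its absence favors weakening. Pooling would therefore dilute a real effect, although every rat is conscious when tested.

**Classification.** Dosing state and activity over at least the first fifteen minutes will be documented. Awake rats will be habituated and released immediately. Both buildings should add the other procedure so that location does not confound it.

**Calculation.** At each time, we will subtract individual baselines and compute the mean DREADD change minus the mean control change. The difference in this quantity between dosing states will be reported with a confidence interval. Pilot variability will determine group sizes.

**Predictions.** Awake dosing should lower thresholds, with recovery in about two days. Anesthetized dosing should leave them near baseline throughout.

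**Interpretation.** A null under anesthesia will be interpreted only after expression and awake hypersensitivity are confirmed. This design cannot separate reduced sensory input from other effects of isoflurane.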